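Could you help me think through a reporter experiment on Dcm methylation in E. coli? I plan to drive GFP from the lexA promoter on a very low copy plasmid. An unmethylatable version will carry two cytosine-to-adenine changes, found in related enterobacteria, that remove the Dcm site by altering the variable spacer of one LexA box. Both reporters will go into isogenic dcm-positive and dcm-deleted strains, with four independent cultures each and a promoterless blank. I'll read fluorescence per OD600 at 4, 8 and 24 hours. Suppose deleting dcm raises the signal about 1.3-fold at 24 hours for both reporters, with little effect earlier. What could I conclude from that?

You could conclude that deleting dcm modestly raises reporter output in stationary phase, independently of methylation at this promoter site. The unmethylatable reporter has no methyl group to lose there, yet responds just as much.

Could the substitutions have spoiled that control? It is unlikely. They lie in the spacer, leaving the conserved bases that LexA recognises intact, and they occur naturally in related bacteria. A dead promoter would also sit at the blank, and any modest shift in basal activity is shared by both strains and cancels in the ratio. The 1.3-fold rise therefore points to an indirect effect of losing Dcm, such as altered stationary-phase physiology.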